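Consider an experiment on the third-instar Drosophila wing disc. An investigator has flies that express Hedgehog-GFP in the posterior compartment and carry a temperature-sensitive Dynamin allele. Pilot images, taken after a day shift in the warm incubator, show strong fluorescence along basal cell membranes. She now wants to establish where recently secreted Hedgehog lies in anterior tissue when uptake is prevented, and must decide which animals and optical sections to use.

The location of the signal depends on when expression began. Constitutively expressed Hedgehog accumulates basally after a block, but this pool may include relocated older protein and reflects a larger total dose. Hedgehog induced at the onset of the block instead forms puncta, biased apically, with no basal membrane buildup. Sections chosen from the pilot would miss much of it.

Place expression under Gal80ts in shibire-ts animals, and give producing cells wild-type Dynamin and a marker. Transfer larvae from 18°C to 32°C for 8 to 24 hours, then fix promptly. Prepare constitutive, uninduced and unblocked controls in parallel.

Acquire sections about 0.5 µm apart from the lumen to the basal surface, and inspect XZ projections before selecting planes. Set detection thresholds on uninduced tissue. Confirm the block with phalloidin and Patched staining: nearly all particles should be at cell surfaces, and cytoplasmic Patched-positive particles should be absent.

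The apical preference is a qualitative observation, and basolateral puncta also occur, so verify it in each stack. Continuous basal labelling calls for a check on expression before the shift.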